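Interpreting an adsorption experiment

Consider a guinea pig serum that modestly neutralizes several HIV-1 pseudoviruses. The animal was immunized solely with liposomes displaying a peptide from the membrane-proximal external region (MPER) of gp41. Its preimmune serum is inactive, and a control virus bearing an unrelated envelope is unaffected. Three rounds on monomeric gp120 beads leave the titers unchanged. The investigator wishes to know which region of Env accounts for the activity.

The straightforward reading, activity against gp41, is appropriate. Failed adsorption can mislead with broad plasma from infected people, where antibodies to the N332 glycan supersite may stay in solution. Reports differ on how often, so such plasmas should be checked with single and double glycan knockouts in several strains.

This animal, however, never encountered gp120 or its glycans, and those mutants are unnecessary. Proceed to routine confirmation by titrating the serum against the sensitive strains with MPER peptide or a scrambled control. A titer loss specific to MPER peptide supports the assignment.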